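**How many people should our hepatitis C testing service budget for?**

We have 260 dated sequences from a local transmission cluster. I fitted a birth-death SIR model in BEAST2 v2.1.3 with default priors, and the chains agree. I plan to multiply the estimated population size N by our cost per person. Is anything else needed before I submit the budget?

**Best answer:** Your N comes from that version's default priors, which can inflate it about fivefold and shrink transmission rate β about tenfold, despite convergence.

Before budgeting, re-estimate both by approximate Bayesian computation. Simulate about ten trees per parameter proposal, prune them to 260 tips, and favor proposals with higher average tree-shape kernel similarity to your dated tree. This tends to recover N and β better, although BEAST2 remains better for removal and sampling rates.

Findings vary between labs, so test both methods on simulated alignments with known N before choosing your figure.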